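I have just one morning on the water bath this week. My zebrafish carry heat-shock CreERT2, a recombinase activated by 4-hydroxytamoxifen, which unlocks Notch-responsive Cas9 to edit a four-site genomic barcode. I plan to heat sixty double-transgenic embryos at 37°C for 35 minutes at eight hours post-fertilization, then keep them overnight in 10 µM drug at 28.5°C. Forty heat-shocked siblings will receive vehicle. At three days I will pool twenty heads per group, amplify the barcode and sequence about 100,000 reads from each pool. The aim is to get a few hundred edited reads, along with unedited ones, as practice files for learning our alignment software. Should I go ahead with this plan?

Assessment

A few hundred edited reads out of 100,000 is about 0.3%, so the system needs to work only slightly for this morning to pay off.

Timing is the first thing I wonder about. Heat shock produces a pulse of CreERT2 that lasts for hours, and the drug follows straight away, so the two should overlap. Recombination is permanent, which leaves more than two days for Cas9 to act wherever Notch is signalling. Heating at 37°C for 35 minutes and dosing at 10 µM are ordinary conditions for zebrafish, and even losing half of the sixty embryos would leave enough for twenty heads.

Dilution by unedited cells could matter more. However, Notch is widely active in neural progenitors, which make up much of the developing head and pass their edits to their descendants. If only a tenth of the sampled cells came from Notch-active lineages, a fifth of those had recombined, and half of those were edited, I would still expect 1%, or about 1,000 reads. Those fractions are illustrative, but they show that modest efficiency is enough. Twenty heads also supply far more barcode copies than are needed to represent that frequency.

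The vehicle group might contain edits too, because heat-induced CreERT2 can have some activity without the drug. That would complicate a claim about drug dependence or the timing of Notch activity, but an edit from leaky Cre is just as useful for learning alignment. Similarly, PCR may favour barcodes shortened by deletions and overstate the editing rate, yet nobody is relying on that rate. Unedited reads should remain plentiful, since many cells will never express Cas9 and the vehicle pool provides a second source.

Yes, go ahead as planned. I am fairly confident that you will get enough edited and unedited reads to practise on, and none of these possibilities gives me a reason to change how you use your morning on the water bath.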